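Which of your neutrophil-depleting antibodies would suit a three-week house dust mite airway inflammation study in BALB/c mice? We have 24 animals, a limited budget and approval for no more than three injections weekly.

I don't sell antibodies, but I'd choose rat anti-mouse Ly6G, clone 1A8, in a low-endotoxin, azide-free grade, with rat IgG2a clone 2A3 as the control. Bio X Cell and Leinco both supply 1A8. It generally works better in BALB/c than in C57BL/6 mice, although depletion can fade after the first week as marrow output rises and anti-rat antibodies develop.

1. Give 200 micrograms intraperitoneally on Monday, Wednesday and Friday, starting the day before the first dust mite exposure. Harvest within 48 hours of the last dose.

2. For 12 treated mice and 12 controls, nine or ten doses use 22 to 24 mg of each antibody. Allow about 30 mg for losses and a pilot, and ask for bulk pricing.

3. Pilot the full schedule in two or three dust mite exposed mice if your numbers allow. Check blood weekly, just before a dose, and lavage and lung at the end, aiming for roughly 90 percent depletion.

4. Identify neutrophils as CD11b positive, Ly6C intermediate and Siglec-F negative, and confirm on lavage cytospins. Injected 1A8 masks Ly6G, so ordinary Ly6G staining can make failed depletion look perfect. Compare absolute monocyte counts in blood and lung with your controls too.

If neutrophils rebound or money is tight, deplete only during the final challenge week. That cuts antibody use by about two thirds, though it tests their role in established inflammation and misses sensitization.

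If you need all three weeks, a recombinant 1A8 with a mouse IgG2a Fc is the best alternative, as it depletes more efficiently and is less immunogenic, but costs more and needs its own isotype control. It can also raise monocytes, which could mask or mimic an effect of losing neutrophils. This may not happen in airways, so check those counts before committing. The combination of 1A8 and anti-rat kappa antibody uses daily injections, which exceeds your approval. I'd avoid anti-Gr-1, clone RB6-8C5, because it also depletes Ly6C-expressing monocytes and some T cells.

Before ordering, check whether injected anesthetic or intraperitoneal sensitization counts toward your weekly limit. Giving dust mite intranasally under isoflurane keeps all three injections free for antibody.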